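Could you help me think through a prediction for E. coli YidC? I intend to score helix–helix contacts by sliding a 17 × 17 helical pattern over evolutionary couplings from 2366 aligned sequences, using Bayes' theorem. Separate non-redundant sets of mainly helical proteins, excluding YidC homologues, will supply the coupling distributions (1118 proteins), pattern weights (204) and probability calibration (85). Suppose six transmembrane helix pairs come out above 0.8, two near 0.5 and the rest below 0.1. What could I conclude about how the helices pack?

The natural reading is that the six high-scoring pairs pack directly against each other, giving you a contact map for the helical bundle.

That could mislead if the pattern weights captured quirks of the optimisation proteins. But 204 non-redundant proteins supply many helix pairs, and the pattern mainly reflects the three-to-four-residue periodicity common to packed helices. Your probabilities are also calibrated on 85 separate proteins, so overfitted weights would yield less confident scores, and YidC homologues are excluded throughout. Another reasonable training set might nudge the middle pairs, but is very unlikely to exchange those above 0.8 with those below 0.1.

So the reading holds. Treat the six as probable contacts, expecting roughly five or all six to be real, and use their strongest residue couplings to infer the facing surfaces and approximate register in a model. Leave the two near 0.5 undecided and unrestrained. The remaining pairs are unlikely to share extensive interfaces, though small or transient contacts remain possible.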